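Can a cell pass a test of health and still be unable to work? After certain drugs, Leishmania parasites keep out a death stain and remain fluorescent, yet most cultures fail to regrow. The signals establish intact membranes and retained protein, but say nothing certain about division.

Algae kept in the dark can similarly retain a healthy-looking fluorescence ratio without measurable photosynthetic electron flow, because the ratio tests only potential efficiency. In each case, the marker demands less than the function does.

Try this exercise.

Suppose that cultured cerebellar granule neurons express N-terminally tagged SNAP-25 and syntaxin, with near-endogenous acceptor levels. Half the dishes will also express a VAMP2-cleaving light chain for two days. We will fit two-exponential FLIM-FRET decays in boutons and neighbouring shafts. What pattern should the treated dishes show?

To solve it, ask what the signal requires. Two tags need only be close, much as a parasite needs only an intact membrane, whereas fusion needs all three SNAREs. Predicting that FRET vanishes along with release is therefore unsafe, and would make any remaining hotspot look like a working synapse.

The analogies can't say what remains or where. That knowledge comes from cortical neurons, where post-fusion cis complexes and shaft FRET nearly disappear, but this pair stays about 12% bound in boutons, probably as binary complexes promoted by the active zone. For granule neurons, provisionally predict hotspots on near-background shafts. Estimate their level by subtracting adjacent shaft from bouton values in untreated dishes. Then test the prediction in treated dishes, confirming VAMP2 loss by immunostaining and silence by a direct release assay.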